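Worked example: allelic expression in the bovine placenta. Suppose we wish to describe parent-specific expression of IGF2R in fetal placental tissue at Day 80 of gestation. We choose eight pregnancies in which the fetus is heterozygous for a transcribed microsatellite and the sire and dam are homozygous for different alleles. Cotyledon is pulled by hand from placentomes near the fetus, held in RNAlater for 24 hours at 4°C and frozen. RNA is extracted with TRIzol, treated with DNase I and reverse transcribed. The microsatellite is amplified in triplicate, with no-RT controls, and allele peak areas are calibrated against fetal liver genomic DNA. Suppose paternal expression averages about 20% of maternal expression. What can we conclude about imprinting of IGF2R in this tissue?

My first concern is whose RNA I am measuring. Cotyledonary villi interlock with the maternal caruncle, so pulling them apart brings some of the dam's tissue along. Her transcripts carry the same allele that the fetus inherited from her, and calibration against fetal liver DNA corrects amplification bias without removing that contribution.

Could this create the whole imbalance? A paternal-to-maternal ratio of 0.2 means that about 17% of transcripts are paternal. If the fetus expressed both alleles equally, its maternal allele would supply another 17%, leaving two thirds to come from the dam. For separated cotyledon, I would roughly expect a maternal contribution of a few percent to perhaps a quarter. If she supplied 10% of IGF2R transcripts, the true ratio would be about 0.23, and at 25% it would be about 0.29. Explaining away the bias would need grossly mixed samples or far higher expression in her tissue, and nothing here suggests either.

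I also wonder whether the paternal signal could be spurious. The dam cannot supply it, and DNase treatment with clean no-RT controls excludes genomic DNA. Stutter could add signal if the paternal allele is one repeat shorter, but that would show in the parental traces and would not affect every allele pairing.

I conclude that IGF2R is partially imprinted in Day 80 cotyledon, with preferential maternal expression and incomplete paternal silencing. Maternal carryover may slightly exaggerate the fivefold bias. Bulk tissue cannot tell me whether silencing is leaky in all cells or absent from a subset.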